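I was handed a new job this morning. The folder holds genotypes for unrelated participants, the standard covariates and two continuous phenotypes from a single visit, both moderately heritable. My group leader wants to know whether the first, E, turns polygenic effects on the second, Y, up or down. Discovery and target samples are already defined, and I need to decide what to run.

My instinct is to multiply an interaction score by observed E. But what if Y is really the modifier? Then E hides a piece like g×Y, my scan learns the genetic value g, and I end up predicting Y from g²×Y. Sandwich errors would only change the uncertainty around a biased estimate. Another cohort would repeat the mistake.

So I need a stand-in for E without that piece, and its additive polygenic score qualifies. After standardizing the phenotypes, I will run Y ~ aG + E + b(G×E) and E ~ dG per variant in discovery, with covariates. Weighting target dosages by a, b and d gives me S_add, S_int and S_E, which I will standardize too. Provided S_E predicts E, I will test the product in:

Y ~ S_add + observed E + S_int + S_int×S_E + covariates.

I must budget for four scans, because the mirror analysis needs its own pair, and correct for two tests.

I will lose power, and the method's backing is mostly simulation, so I will first simulate null and one-way cases on our genotypes. At best I can report directional asymmetry. Anything appearing only with observed E stays unresolved.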